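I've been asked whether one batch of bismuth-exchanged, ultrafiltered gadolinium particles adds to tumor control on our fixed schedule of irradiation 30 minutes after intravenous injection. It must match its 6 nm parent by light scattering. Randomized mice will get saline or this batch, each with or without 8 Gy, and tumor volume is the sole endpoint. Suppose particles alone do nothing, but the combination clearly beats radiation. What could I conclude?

This is a reprocessed material near the kidney's size cutoff, where a shift too slight for light scattering can prolong circulation considerably. Processing probably removes the smallest particles, so this batch may well linger. If I were choosing an interval to spare healthy tissue, or ranking it against its parent, I'd need Taylor dispersion sizing and a fresh blood and tumor time course.

But slower clearance misleads only when a conclusion relies on how the particle clears. My question concerns this batch at this fixed time, against its own controls. Whatever is circulating at 30 minutes is part of the treatment being tested.

I'll run the four arms as written. Given that result, I'll report that this batch improves tumor control by 8 Gy delivered 30 minutes after injection.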